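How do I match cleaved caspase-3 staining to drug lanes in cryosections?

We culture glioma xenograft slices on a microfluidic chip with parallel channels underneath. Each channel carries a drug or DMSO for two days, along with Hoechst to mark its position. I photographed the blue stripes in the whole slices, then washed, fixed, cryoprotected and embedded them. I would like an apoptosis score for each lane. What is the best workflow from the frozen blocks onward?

Image the Hoechst on dry sections, before any liquid touches them. If you rehydrate, stain and image everything together, the dye can spread to all nuclei, so that lanes widen or vanish. This can happen despite washing and overnight fixation, probably because leftover dye reaches cells that are now all permeable. Leaving out DAPI or taking a quick picture in PBS will not protect you.

1. Cut serial sections perpendicular to the stripes in your photographs.
2. Let frozen slides warm in a closed box with desiccant to guard against condensation, then air-dry them in the dark.
3. Scan each whole section with no buffer, mountant or coverslip, recording Hoechst and the tissue outline. Before continuing, confirm that you can see the lanes and the labeled surface that faced the channels. The bands should match the chip's spacing and your photographs.
4. Stain that section for cleaved caspase-3, or its neighbor if necessary. DAPI is fine now.
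5. Align the stained image to the dry scan using edges and holes. Never align on the caspase signal, since that assumes the answer.
6. Mark lane centers on the dry scan and transfer them. In strips of equal width and depth, divide caspase-positive area by tissue area, and compare drug with DMSO. Alignment error must be much smaller than the strip width.

If a slide gets wet early, take its map from an adjacent dry section.

Tissue between lanes may also be exposed, since reagents can travel hundreds of micrometers in two days. Set your spacing by running the top dose in an isolated lane and measuring how far the response reaches. To measure dye penetration itself, freeze a separate slice promptly without fixation.

The evidence for spreading is qualitative, and its speed and mechanism are not established, so image a spare section before and after wetting to see how yours behave.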